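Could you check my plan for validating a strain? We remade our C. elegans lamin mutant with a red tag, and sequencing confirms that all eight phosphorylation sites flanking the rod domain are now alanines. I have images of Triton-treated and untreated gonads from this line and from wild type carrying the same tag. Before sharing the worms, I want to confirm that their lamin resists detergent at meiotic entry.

The usual test is to compare rim signal after extraction, and its weakness is that partial mutants can pass as normal. Phosphorylation at their remaining sites may permit washout even when movement into the nuclear interior fails. Your line lacks all eight sites, and resistance is the property you want to confirm, so go ahead.

In each gonad, express transition-zone rim intensity as a percentage of mitotic rim intensity. Compare strains using gonads as replicates, with untreated samples as the baseline. Wild type should lose signal and regain resistance by mid-pachytene, while your mutant should retain signal throughout.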